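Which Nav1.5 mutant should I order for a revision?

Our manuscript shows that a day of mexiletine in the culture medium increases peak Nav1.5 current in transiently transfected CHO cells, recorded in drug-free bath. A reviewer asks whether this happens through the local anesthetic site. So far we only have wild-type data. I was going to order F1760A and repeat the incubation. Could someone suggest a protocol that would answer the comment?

Order Y1767A first, and add F1760A only if you can afford both. F1760 is the key residue for acute block, but mexiletine's slow enhancement survives F1760A and disappears with Y1767A. With your present plan, you would probably see the current rise and tell the reviewer, mistakenly, that the site is uninvolved.

A possible explanation is that channels in transit adopt a closed or inactivated shape, with Y1767 pointing toward the fenestration between domains I and IV. Neutral mexiletine could bind there, out of reach of F1760.

Here is how I would run it.

1. Transfect wild type alongside each mutant, then split every transfection into drug and vehicle dishes. The experiment is only interpretable if wild type responds.
2. Incubate for 24 hours with 100 µM mexiletine. If your medium contains serum, remember that free concentration is total concentration times the unbound fraction.
3. Wash the drug out so that lingering block cannot hide the increase.
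4. Patch in about 15 mM external sodium to keep voltage control. Hold near −140 mV, and verify that each mutant is fully available there.
5. For each construct, divide mean peak current density after drug by that after vehicle. You should get more than one for wild type and F1760A, and about one for Y1767A.
6. Test the construct-by-treatment interaction, nesting cells within transfections. A nonsignificant change in the mutant is insufficient by itself. The effect can be modest, so set your cell numbers from pilot variance.
7. If you claim a trafficking mechanism, test it separately, for example with membrane staining and by asking whether brefeldin A prevents the increase.

In your reply, say that a lost response supports a binding requirement. It is not proof, because Y1767A could affect folding or gating, and the structural explanation comes from docking aimed at that residue. Concentration dependence is also poorly established, so a second concentration would be worthwhile.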